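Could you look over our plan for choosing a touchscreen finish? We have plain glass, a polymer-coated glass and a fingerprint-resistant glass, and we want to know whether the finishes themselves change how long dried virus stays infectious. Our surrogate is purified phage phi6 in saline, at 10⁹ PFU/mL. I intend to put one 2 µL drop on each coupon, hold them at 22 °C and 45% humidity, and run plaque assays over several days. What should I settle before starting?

Settle the number of infectious units per area actually wetted. Your drops will probably spread on plain glass and bead on the fingerprint-resistant finish. Denser deposits stay detectable longer, and a tenfold density gap can shift survival severalfold, so identical drops could rank the finishes through geometry alone.

1. Photograph 2 µL drops of your saline on each cleaned finish beside a scale, and measure the footprints.

2. Calculate density as concentration × volume / wetted area. The coupon's size does not enter into it.

3. Choose one density several logs above detection. Preferably, spread the same dose and volume over the same marked area, checking that the liquid neither retracts nor escapes. If it will not stay put, set each concentration to target density × footprint / drop volume. For 10⁴ PFU/mm², footprints of 12, 5 and 2.5 mm² would need 6 × 10⁷, 2.5 × 10⁷ and 1.25 × 10⁷ PFU/mL. Doses and drying times will then differ, so report both.

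4. Add a tenfold lower density on every finish to learn how much density matters for phi6.

5. At your fixed temperature and humidity, sample from deposition until titers fall below detection. Fit log titer against log time, leaving out time zero and allowing curvature. Report when each curve crosses a common detection limit, with confidence intervals.

6. Plot log survival time against log density. One shared curve suggests that density explains the ranking, while separation at equal density suggests another effect of the finish. On one finish, also confirm that two dose and area combinations with equal density give similar survival.

Keep that last check, because support for this approach is limited to purified virus in saline on glass and coated glass, and density has not been fully separated from drying speed. Your conclusions may not extend to screens soiled by fingers.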